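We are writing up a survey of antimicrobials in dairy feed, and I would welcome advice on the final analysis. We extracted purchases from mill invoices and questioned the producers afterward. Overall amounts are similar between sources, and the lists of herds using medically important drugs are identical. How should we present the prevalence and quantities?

Calling that prevalence confirmed could leave out around half the herds obtaining medically important drugs. Veterinarians sell premixes without involving a mill, and producers can fail to mention them, so your two lists may share their omissions. Similar totals offer little reassurance because ionophores dominate them.

I would proceed as follows.

1. Above all, secure sales records and all prescriptions valid during the survey, handwritten ones included, from every herd's veterinary practices.
2. Reconcile prescriptions and mill deliveries in both directions. Search veterinary sales before declaring anything unfilled.
3. Include herds that any source shows buying or using the drugs, and tabulate unfilled prescriptions on their own.
4. Convert to grams with feed mass in kg × mg/kg ÷ 1000, prorate to your survey window and express per cow-year.
5. Calculate Lin's concordance coefficient and draw Bland–Altman plots separately for medically important drugs.

The shortfall's size is not well established, so only your own veterinary records can settle it. Should they be unavailable, state that at least this many herds were users and that both sources may miss products veterinarians supplied.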